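Dear student,

A hasty reader would expect TN6, a mutant chaperone unable to bind folded MHC-I immune proteins, to do nothing. Yet when overexpressed, it restores their surface display in cells missing a related chaperone, probably by helping newly made molecules.

Similarly, an adrenaline receptor with an "uncoupling" mutation still triggers a substantial calcium response when overexpressed, probably because signalling amplifies the work of very few surface receptors. Each mutant earned its reputation in one test and stays active in another.

Now to your proposal.

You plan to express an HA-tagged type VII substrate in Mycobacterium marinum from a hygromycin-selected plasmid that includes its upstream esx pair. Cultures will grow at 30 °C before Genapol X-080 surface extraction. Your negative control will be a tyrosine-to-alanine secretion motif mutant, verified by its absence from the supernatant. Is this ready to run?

You too would certify a mutant in one assay and rely on it in another, where a surviving activity may suffice. Your motif mutant corresponds to TN6, and the extract to the rescue or calcium assay. Matching bands would persuade you to dismiss real export.

This mutation can empty the supernatant without weakening the Genapol band. The evidence covers one substrate, and nobody knows whether abundance explains it, so I wouldn't count on lowering expression.

Before starting, delete the plasmid's esx pair, leaving the promoter, ribosome-binding site and tagged substrate intact. That can remove both signals. Check that cells still contain readily detectable substrate, and require a blank extract as well as a blank supernatant.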